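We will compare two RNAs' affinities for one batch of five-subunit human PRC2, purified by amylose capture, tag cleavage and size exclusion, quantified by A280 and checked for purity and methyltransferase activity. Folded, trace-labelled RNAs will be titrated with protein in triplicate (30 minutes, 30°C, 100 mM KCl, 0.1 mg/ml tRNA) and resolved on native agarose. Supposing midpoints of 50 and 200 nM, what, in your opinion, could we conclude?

The protein concentration on the horizontal axis begins as an A280 reading, which counts misfolded complexes and those with blocked RNA sites along with competent ones. Purity and methyltransferase activity do not establish the fraction able to bind RNA. If only half were competent, midpoints of 50 and 200 nM would correspond to 25 and 100 nM active protein. That could matter for absolute affinity, but both RNAs meet the same batch, so the ratio remains four. Changing it would require a substantial subpopulation that binds only one of the RNAs, and nothing here suggests that.

Once in the reaction, competent PRC2 can also bind the tRNA, present at roughly 4 µM. This may shift both midpoints considerably from their competitor-free values. However, the labelled RNAs are at trace levels and barely deplete the protein, so a given addition leaves essentially the same free PRC2 in either titration. Competition should therefore preserve the ranking and approximately preserve the ratio.

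The complexes must then form and survive the gel. With a rough association rate of 100,000 per molar per second or more, binding at these concentrations equilibrates within minutes, making 30 minutes reasonable. Dissociation during electrophoresis could move bound RNA into a smear or the free band, and might affect one RNA more. To create the whole fourfold difference, though, that loss would have to be large and selective, which would usually show as smearing or a low plateau. Discrete shifts reaching similar plateaus would leave little reason for concern.

The supported conclusion is that PRC2 binds the 50 nM RNA about four times more tightly under these conditions, equivalent to roughly 0.8 kcal/mol at 30°C. The values should be reported as apparent dissociation constants based on total protein in 100 mM KCl and 0.1 mg/ml tRNA. An unknown active fraction limits their absolute accuracy but leaves the comparison intact.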